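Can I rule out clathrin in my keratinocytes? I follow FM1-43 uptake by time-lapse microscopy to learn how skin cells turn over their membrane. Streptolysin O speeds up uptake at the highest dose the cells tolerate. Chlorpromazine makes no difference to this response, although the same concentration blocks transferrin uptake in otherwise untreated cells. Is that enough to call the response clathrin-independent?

Most people would point to the transferrin control and say yes. But that dish contained no toxin, and two agents tolerated separately can injure cells together. Dye leakage or repair-associated uptake could then replace the signal that the drug removed. Chlorpromazine can lose its effect as damage rises with pneumolysin in glia. The evidence is narrow and the mechanism unproven, so check your keratinocytes.

Run vehicle, drug, toxin and both at several toxin doses, going well below your present one. During the uptake window, count propidium iodide-positive cells as a fraction of all cells in each group. Keep doses where toxin still stimulates uptake, fewer than about 5% of cells stain, and the drug adds no damage. If none qualifies, change inhibitors.

Divide each trace by its starting value, then divide toxin by vehicle and the combination by drug alone. Compare areas under these curves within each experiment.

Independence becomes credible when several validated, unrelated perturbations fail across doses in intact cells. For now, say only that chlorpromazine did not reduce uptake at this dose.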